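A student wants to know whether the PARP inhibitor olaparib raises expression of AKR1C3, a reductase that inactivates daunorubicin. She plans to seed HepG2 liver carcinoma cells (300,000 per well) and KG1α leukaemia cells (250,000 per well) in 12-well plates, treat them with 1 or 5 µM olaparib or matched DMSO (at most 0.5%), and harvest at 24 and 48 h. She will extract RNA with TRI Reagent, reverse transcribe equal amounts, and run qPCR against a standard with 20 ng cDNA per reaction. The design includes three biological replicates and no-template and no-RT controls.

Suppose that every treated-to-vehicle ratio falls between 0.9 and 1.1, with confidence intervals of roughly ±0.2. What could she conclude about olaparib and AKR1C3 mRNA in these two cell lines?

Ratios of 0.9 to 1.1, with intervals of about ±0.2, are compatible with at most roughly a 30% change in either direction, so even a 1.5-fold induction should have been evident. Matched DMSO accounts for the solvent, and the standard and negative controls support the quantification.

Could drug toxicity have hidden a rise? That would require the RNA to come largely from dying cells, or damage to cancel the induction almost exactly. Olaparib at 1 to 5 µM for one or two days should mostly slow growth modestly in these lines, since substantial killing generally takes longer exposure or defective homologous recombination. Reverse transcribing equal amounts of RNA also compensates for lower cell numbers. Moreover, any toxicity would increase with dose and time, yet 1 µM at 24 h gives the same result as 5 µM at 48 h. Masking is therefore implausible.

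She can conclude that olaparib at 1 or 5 µM does not appreciably raise AKR1C3 mRNA in HepG2 or KG1α cells at 24 or 48 h.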